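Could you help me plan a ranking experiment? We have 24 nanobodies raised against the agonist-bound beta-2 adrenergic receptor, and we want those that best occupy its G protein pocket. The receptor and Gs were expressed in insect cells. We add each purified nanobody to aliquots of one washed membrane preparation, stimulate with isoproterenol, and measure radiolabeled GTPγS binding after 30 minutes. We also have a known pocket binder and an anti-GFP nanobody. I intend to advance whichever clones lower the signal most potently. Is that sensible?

Below saturation, a nanobody's fold effect on signaling is roughly its fold effect on surface receptor multiplied by the fraction of signaling each receptor retains. When living yeast coexpress a stabilizing nanobody and a poorly trafficked receptor for hours, the first factor can win. Output can rise twofold to more than tenfold, apparently through chaperoning, so selecting low signals can discard excellent binders.

You are adding purified protein to washed membranes from a single preparation. Nothing is being synthesized or delivered to the surface, so the first factor is one. Your plan to look for inhibition is right.

1. Put the same amount of membrane in every well, and confirm that GTPγS binding is still linear with time at 30 minutes.
2. Titrate isoproterenol with the known binder and with the anti-GFP control. Choose an agonist concentration that gives a clear window between them.
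3. Preincubate membranes with agonist and a dilution series of each nanobody, keeping the buffer matched. Include wells without agonist, and measure nonspecific binding with excess unlabeled GTPγS.
4. Subtract nonspecific counts. Calculate the fraction of response retained as (stimulated minus basal with the candidate) divided by (stimulated minus basal with anti-GFP). Inspect the basal values separately too.
5. Fit inhibition curves and rank the clones by half-maximal inhibitory concentration and depth of inhibition. Repeat the leaders on another day.
6. Test the leaders on an unrelated receptor that couples to Gs, to exclude clones that act on the G protein or interfere with the assay.
7. Check that they increase agonist affinity in a radioligand competition assay. Inhibition alone does not establish a preference for the active state.

You need no trafficking assay or separate search for enhancers to interpret this ranking.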